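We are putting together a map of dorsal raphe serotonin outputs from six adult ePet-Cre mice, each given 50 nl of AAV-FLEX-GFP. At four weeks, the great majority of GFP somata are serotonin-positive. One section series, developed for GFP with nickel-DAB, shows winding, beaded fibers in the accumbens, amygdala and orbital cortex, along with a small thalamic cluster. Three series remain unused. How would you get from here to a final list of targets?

Treat those four regions as candidates until you have identified the axons in each. FLEX reporters can leak into non-serotonergic neurons, whose fibers could converge into a false target even when the somata look reassuring. How often that happens is not established, so test your own tissue, especially the thalamus.

1. Incubate a series covering the raphe and all candidates with chicken anti-GFP (1:1,000), goat anti-serotonin transporter (SERT, 1:5,000) and rabbit anti-serotonin (1:5,000). Use PBS containing 0.2% gelatin and 0.25% Triton, for 48 hours at 4°C.
2. Add spectrally separate donkey secondaries (1:200) for two hours at room temperature. Titrate until fine serotonin fibers stand out.
3. Collect confocal stacks in every candidate (63×/1.4, one Airy unit). The decisive test is whether SERT or serotonin runs along the GFP axon through successive planes.
4. Express colabeled length as a fraction of all GFP axon length, by region and mouse.
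5. List only confirmed fields as targets. Record GFP-only fibers as unconfirmed, and examine the same regions in injected Cre-negative littermates.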